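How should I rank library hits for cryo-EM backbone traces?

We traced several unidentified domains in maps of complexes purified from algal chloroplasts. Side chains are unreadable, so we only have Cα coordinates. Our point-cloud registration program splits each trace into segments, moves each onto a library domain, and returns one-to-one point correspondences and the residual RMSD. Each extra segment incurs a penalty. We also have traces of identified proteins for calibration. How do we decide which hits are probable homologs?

Throw away the segment movements and superimpose each original trace on its hit as one rigid object, using the correspondences your program found. Score the RMSD of that fit.

Your registration is acting as a flexible structural aligner. Its freedom helps it find equivalent positions in distorted relatives, but almost any two proteins contain short pieces of similar backbone. Once those pieces move independently, wrong hits also get small residuals, and their different overall arrangements are concealed. The segment penalty does not cure this.

1. Export the N correspondences. If the program finishes by adding points within a rigid distance cutoff, take the list from before that stage if you can, because the cutoff shifts both length and RMSD.
2. Look up those points in the untouched coordinate files. Subtract each set's centroid, giving column vectors aᵢ and bᵢ.
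3. Build H = Σ bᵢaᵢᵀ and obtain its singular value decomposition, H = USVᵀ. Your rotation is R = V diag(1, 1, det(VUᵀ)) Uᵀ.
4. Evaluate RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N) with outlier trimming off, as the distant points help reveal wrong hits. Expect it generally to exceed the segmented residual for the same points.
5. Rank by s = RMSD − mN, lowest first. Use your identified traces to tune m and a cutoff that remove the most wrong hits while keeping, for example, 90% of true ones.
6. For a p-value, standardize s by the mean and standard deviation of random unrelated pairs and take the lower normal tail, provided a normal curve fits.

I can't say how much you will gain on traces like yours. Find out by comparing both scores' true negative rates at equal sensitivity on superfamilies excluded from tuning, keeping hard decoys apart from random pairs. Inspect apparently hinged hits and consider scoring their domains individually. A good score may still reflect a shared fold without shared ancestry.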